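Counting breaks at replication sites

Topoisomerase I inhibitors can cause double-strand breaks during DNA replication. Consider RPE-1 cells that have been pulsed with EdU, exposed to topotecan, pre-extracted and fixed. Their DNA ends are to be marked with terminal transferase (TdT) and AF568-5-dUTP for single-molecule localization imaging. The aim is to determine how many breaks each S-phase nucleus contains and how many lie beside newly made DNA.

The count depends above all on how many ends receive at least one dye. Cover each washed sample with about 100 µL of TdT buffer containing 50 µM dye-dUTP, only 10 µM total natural dNTPs and about 4 µL of kit enzyme. Allow 12 hours at 37 °C in humid darkness. Follow with three PBS washes, 30 minutes of blocking and then the EdU click reaction.

The one-hour, dNTP-rich TUNEL reaction used for apoptosis gives fewer signals, probably because rapidly added natural nucleotides build some tails that contain no dye. The evidence is qualitative and comes from one laboratory, leaving the size of the loss unknown. Titrate dNTPs and time on equally damaged cells until background-corrected counts flatten, with the no-TdT control still low.

Replication sites give some signal even without a drug. Divide observed EdU overlaps by the mean from about 20 random rearrangements of one channel within each nucleus, and compare with untreated cells. Similarly corrected overlap with Ku should increase with a break inducer but not with fork stalling alone.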